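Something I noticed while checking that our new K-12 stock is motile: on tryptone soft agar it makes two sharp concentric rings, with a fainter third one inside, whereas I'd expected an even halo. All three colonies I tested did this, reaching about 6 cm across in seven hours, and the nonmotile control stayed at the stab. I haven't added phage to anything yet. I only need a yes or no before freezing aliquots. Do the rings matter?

No, the rings aren't a problem, so go ahead and freeze your aliquots. They are what healthy, chemotactic K-12 normally does on tryptone soft agar.

The cells consume amino acids in sequence and chase the gradients they create. The outer ring follows serine, the second follows aspartate, and the faint inner one is usually attributed to threonine. This tells you more than an even halo would, since cells that swim but can't do chemotaxis make a small, diffuse patch without sharp rings. Reaching 6 cm in seven hours, with all three colonies agreeing and the control staying put, is a clear pass.

Grow a culture from one of the tested colonies, add glycerol to 15 to 20%, and store it at minus 80 °C. Use the original colony if you still have it, because picking from the swim edge can select for faster variants. Keep a photograph with the agar percentage, temperature and time as your baseline for the phage plates.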